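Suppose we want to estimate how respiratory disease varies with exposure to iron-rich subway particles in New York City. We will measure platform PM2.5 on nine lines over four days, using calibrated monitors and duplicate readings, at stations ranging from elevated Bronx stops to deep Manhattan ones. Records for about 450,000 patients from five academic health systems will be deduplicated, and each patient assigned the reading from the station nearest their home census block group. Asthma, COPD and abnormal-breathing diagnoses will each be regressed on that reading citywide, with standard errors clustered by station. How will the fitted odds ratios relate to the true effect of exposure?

I'll start with the monitors. Dense, dark iron particles can make optical instruments misread unless they are calibrated against subway dust, and elevated platforms mostly sample street air. That could distort the scale, but it is unlikely to erase the large contrast between deep and outdoor stations.

The assignment step looks harmless, yet living near a platform says little about whether someone rides, for how long or through which tunnels. If that were merely noise, I would expect weakened or less precise associations.

But the nearest station also labels the neighbourhood. High readings will cluster at deep Manhattan stations, often in wealthier areas, while low readings come from elevated stops, including Bronx neighbourhoods with much more poverty, poor housing and asthma. Those differences in disease can be roughly twofold or more, easily outweighing a modest particle effect. Clustering the errors and having 450,000 patients do nothing to remove this bias.

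I therefore expect odds ratios biased downward, quite possibly below one, so that subway dust looks protective even if it is harmful. They would not be reliable even as conservative effect estimates. I would compare within boroughs or neighbourhoods, adjust for deprivation, age, smoking, outdoor pollution and health system, and estimate exposure from actual journeys.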